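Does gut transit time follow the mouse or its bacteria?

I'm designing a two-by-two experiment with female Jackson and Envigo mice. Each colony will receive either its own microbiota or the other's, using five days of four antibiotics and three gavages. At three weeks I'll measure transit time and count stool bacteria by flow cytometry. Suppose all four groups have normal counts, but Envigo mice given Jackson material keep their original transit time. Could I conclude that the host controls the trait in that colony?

No, because those mice would be expected to have their original bacteria back.

Your two crossed groups get the same procedure but do not get equivalent transfers. On that regimen, Envigo microbiota establishes in Jackson mice within a week. In the opposite direction, transfer remains negligible through four weeks and the native community rebounds, despite comparable depletion. An unchanged transit time could therefore simply reflect a failed swap.

Flow counts won't expose this. Bacterial numbers come back about four days after antibiotics stop even in mice given nothing, so you need to identify the organisms.

Treat each direction as a separate procedure to validate:

1. Set aside a few recipients for each direction, plus untreated mice from both colonies.
2. Use exactly the depletion, transfer method and housing intended for the main experiment.
3. Follow them for four weeks, including the three-week day on which you would measure transit.
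4. Run 16S sequencing on the gut site your hypothesis concerns. If that is the ileum, sample it directly. In Jackson mice gavaged with Taconic material, it remains unlike the donors' at two weeks even though stool matches.
5. From the untreated mice, identify variants specific to each colony. Then ask, separately for each direction, whether donor variants have established and whether native ones have returned.

Substituting caecal contents won't rescue the Jackson-to-Envigo group, as they fail too. You could try co-housing in the pilot, keeping each depleted recipient with an untreated, age-matched female donor in a fresh cage with autoclaved bedding, food and water. That makes Jackson stool Taconic-like in a day, but it can't be assumed to overcome your difficult direction, so put it through the same sequencing check.

Run the full two-by-two if both directions transfer. Otherwise, run the direction that works with its controls, and confine your conclusion to it.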